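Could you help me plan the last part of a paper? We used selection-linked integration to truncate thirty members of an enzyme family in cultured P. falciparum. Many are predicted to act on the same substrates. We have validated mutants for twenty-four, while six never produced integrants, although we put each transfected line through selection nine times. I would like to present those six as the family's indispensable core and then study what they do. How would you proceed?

Your enzymes probably share substrates, which suggests that few are individually essential. In such a family, technical failures can make up most of the missing mutants. Your nine selections also reused the same construct at the same locus, so any obstacle to integration was present each time.

1. Work out the background first. Allow for about one dispensable gene in six failing, or five of your thirty. Six is unremarkable. This rate is loosely established, so replace it if you can with your own from known dispensable targets.

2. Calculate what a failure means. With essential fraction p, technical failure rate f, and essential genes always failing, P(essential | failure) = p / [p + (1 − p)f]. At f = 1/6, this is about 25% for p = 0.05 and 40% for p = 0.1.

3. Change all six labels to "Undetermined (no integrants recovered)". This is the most important correction to the paper.

4. Check the literature for verified knockouts. List genome-wide predictions separately and be cautious with knockdowns, since both can suggest a requirement that gene removal does not bear out.

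5. Make DiCre lines for the unresolved genes and excise the catalytic region. Verify excision by PCR and, where detectable, loss of protein. Measure growth beside mock-treated cultures for about four cycles.

6. Reserve "Essential" for genes whose verified inactivation halts proliferation. Ideally, confirm this with independent clones or a second approach, such as knocksideways if the protein lies outside the secretory pathway.

7. Use "Dispensable in vitro" wherever a verified mutant keeps multiplying. Say whether it was a disruption or a conditional knockout, and report any slowing separately.

8. Keep untested genes undetermined and outside your essential count.

Finally, state that the assignments cover asexual growth under your culture conditions. A dispensable enzyme could still matter in the mosquito or once a relative is also lost.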